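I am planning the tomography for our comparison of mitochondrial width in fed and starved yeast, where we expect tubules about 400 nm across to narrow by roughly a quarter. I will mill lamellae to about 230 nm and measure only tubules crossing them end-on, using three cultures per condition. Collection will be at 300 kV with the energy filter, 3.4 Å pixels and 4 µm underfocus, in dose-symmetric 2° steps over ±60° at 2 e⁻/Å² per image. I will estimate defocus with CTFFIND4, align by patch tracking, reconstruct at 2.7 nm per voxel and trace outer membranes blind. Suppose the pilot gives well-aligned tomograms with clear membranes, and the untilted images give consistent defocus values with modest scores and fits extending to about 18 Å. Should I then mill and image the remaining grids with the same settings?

A quarter of 400 nm is 100 nm, or about 37 of your voxels, so that is the scale against which any imperfection has to be judged. Misplacing a clear membrane by a voxel or two would barely touch such a difference, and tracing blind keeps those errors from favoring either condition.

Do the modest scores and 18 Å fits point to something worse? Each untilted image puts only 2 e⁻/Å² through 230 nm of cell, so weak Thon rings are expected, and the agreement among defocus values suggests that the fits are finding real signal. Your voxels limit resolution to 54 Å at best, while the first zero of the contrast transfer function at 300 kV and 4 µm underfocus lies near 28 Å. Everything you retain is therefore coarser than the first contrast reversal, with room for the defocus gradient at high tilt. Better fits would matter for high-resolution averaging, but they would not change these widths. Raising the dose to get them would add damage to a series already receiving about 122 e⁻/Å².

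Geometry could matter more, because the lamella is thinner than a tubule and the missing wedge blurs membranes lying flat within it. Your end-on rule deals with both. The whole circumference lies in the section, and its walls run roughly along the beam, where they are imaged best. A slightly oblique cylinder looks elliptical, but its short axis still gives the diameter. On a typical detector your field will be about 1.4 µm across, which comfortably holds the profile.

What remains uncertain is how much the cultures vary. Three per condition could leave a small effect unresolved, since extra tubules cannot substitute for independent cultures, but no microscope setting would alter that.

With good alignment and clear membranes, the pilot would have demonstrated the very things your measurement depends on, and I would be confident that the imaging can reveal a 100 nm narrowing. Yes, mill and image the remaining grids with the same settings.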